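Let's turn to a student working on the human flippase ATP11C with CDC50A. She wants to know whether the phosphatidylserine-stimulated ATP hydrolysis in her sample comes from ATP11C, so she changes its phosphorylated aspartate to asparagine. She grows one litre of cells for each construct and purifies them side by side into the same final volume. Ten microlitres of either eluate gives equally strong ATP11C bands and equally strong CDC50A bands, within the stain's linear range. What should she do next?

She should run the assay with the mutant she has.

You may remember that this kind of substitution sometimes causes trouble. In the yeast complex Drs2p–Cdc50p, it leaves cells with very little of either subunit. When that happens, the eluate is short of the pump and of anything clinging to it, so you can't say whose activity has disappeared. You would then favour the glutamate-to-glutamine mutation in the dephosphorylation motif.

But think about her gel. She started with equal cultures, loaded equal shares of the eluates and saw equal amounts of both proteins. Her yield ratio is about one. There is no shortage to correct, and she has no reason to grow extra litres, concentrate the sample or clone a replacement.

So she puts equal volumes into the assay, measures each with and without phosphatidylserine, and subtracts. If the backgrounds are similar and only the wild type responds to the lipid, she can assign the stimulated activity to ATP11C. The conventional control does its job here.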